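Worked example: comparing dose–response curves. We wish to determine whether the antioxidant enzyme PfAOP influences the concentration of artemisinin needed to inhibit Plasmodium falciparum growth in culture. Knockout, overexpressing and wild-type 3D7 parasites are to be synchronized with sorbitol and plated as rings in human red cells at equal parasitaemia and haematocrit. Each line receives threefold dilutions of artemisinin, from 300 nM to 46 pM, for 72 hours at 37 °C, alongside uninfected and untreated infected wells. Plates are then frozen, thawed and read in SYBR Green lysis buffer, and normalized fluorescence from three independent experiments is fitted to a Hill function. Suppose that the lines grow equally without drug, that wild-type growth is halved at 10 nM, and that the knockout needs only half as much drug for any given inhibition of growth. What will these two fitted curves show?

SYBR Green reports DNA, and mature red cells have no nuclei, so after subtracting the uninfected wells I am essentially measuring parasite growth. Seventy-two hours allows reinvasion, and since the lines grow equally without drug, normalizing each to its untreated wells puts them on the same footing.

I do wonder whether artemisinin's short life and its ability to induce dormancy could hide a difference. A small population of surviving rings would add little DNA, so this assay can miss differences in survival after a brief pulse. Here, though, the supposed difference is in growth inhibition itself, which is what the plate measures. Dormant survivors would have to contribute a substantial share of the signal to move the midpoint, and a few percent would mainly affect the lower plateau. Ring survival is a separate question that doesn't alter this prediction.

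I also check whether threefold steps are too coarse for a twofold shift. The nine concentrations bracket both midpoints well, with points near 33, 11, 3.7 and 1.2 nM. The shift is about 0.63 of a dilution step, which a Hill fit can interpolate.

I therefore expect two sigmoidal curves with the same Hill slope and the same plateaus, near 100% growth at low doses and near zero at high doses. On a logarithmic concentration axis, the knockout curve will lie parallel to the wild-type curve and about 0.30 log units to its left, with an IC50 of 5 nM against 10 nM.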